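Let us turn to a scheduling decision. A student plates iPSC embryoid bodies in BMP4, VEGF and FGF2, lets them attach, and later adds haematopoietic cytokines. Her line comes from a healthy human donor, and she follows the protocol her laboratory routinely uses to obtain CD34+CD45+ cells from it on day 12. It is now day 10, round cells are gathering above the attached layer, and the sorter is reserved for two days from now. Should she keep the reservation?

Yes, she should. You may remember that attached embryoid bodies from dog iPSCs can produce double-positive cells on days 6–7 and lose them by day 9. In that setting, borrowing a human schedule means arriving too late. But her cells are human, and day 12 is already established for this very line and protocol. Nothing has been borrowed, and the canine timing gives her no reason to move. She should harvest as booked, include her usual staining controls, and sort live, single cells that carry both CD34 and CD45.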